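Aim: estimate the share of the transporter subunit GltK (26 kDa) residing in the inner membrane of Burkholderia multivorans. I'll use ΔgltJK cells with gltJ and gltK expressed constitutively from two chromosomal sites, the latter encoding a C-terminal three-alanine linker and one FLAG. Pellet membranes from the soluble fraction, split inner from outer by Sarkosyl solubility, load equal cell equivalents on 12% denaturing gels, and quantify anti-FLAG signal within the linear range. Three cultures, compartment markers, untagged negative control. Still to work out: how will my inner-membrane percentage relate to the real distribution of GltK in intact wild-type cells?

GltK is a hydrophobic, multipass permease subunit that is inserted into the inner membrane as it is translated, so its true share there should be close to 100%. What matters is how far your strain and fractionation could pull the measurement from that.

Your strain differs from wild type in its tag, expression level and ratio of GltK to its partners. To change the distribution substantially, these would have to create a large, stable pool outside the membrane. That is unlikely with a small tag and single-copy expression, since unpartnered subunits generally still insert or are degraded. Degradation lowers the total without putting signal in another compartment. Any aggregates that did form could be lost in the clearing spin or appear as Sarkosyl-insoluble material.

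The same epitope is measured in every fraction, so antibody affinity cancels, but recovery need not. Equal cell equivalents don't correct for membrane vesicles left in the supernatant, incomplete extraction or losses during washing. These mostly lower the inner-membrane share. As a rough illustration, 95% pelleting followed by 90% extraction would turn a true 100% into about 86%. Your inner-membrane marker will show the size of this effect, especially if it is also a multipass protein. Detection can differ between fractions too, so match their detergent content and avoid boiling, which can aggregate permeases. Check that the fractions sum to the unfractionated lysate.

I'd expect most of the full-length FLAG signal in the Sarkosyl-soluble fraction, giving a reasonable, probably slightly low estimate of the wild-type share. Report it as the percentage of recovered GltK-FLAG, beside the same figure for the marker. If they match, the result is consistent with essentially all GltK residing in the inner membrane, and small signals elsewhere are best read as carryover.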